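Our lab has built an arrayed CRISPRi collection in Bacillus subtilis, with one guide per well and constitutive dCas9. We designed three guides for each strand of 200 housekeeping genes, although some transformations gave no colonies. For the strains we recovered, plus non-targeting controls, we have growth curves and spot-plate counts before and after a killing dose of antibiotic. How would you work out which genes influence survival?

Start by sorting both the failed and the recovered strains by guide strand. The failures probably include most coding-strand guides against ribosomal genes, because strong, constant repression prevents colony formation. Template-strand guides against those genes repress gently enough to give viable strains, yet can still change the phenotype. Treat them as partial loss-of-function mutants. Dropping them would lose those genes, and counting them as controls would distort your reference.

For each well, calculate log2(colony-forming units after/before treatment) and subtract the non-targeting mean. Average the coding-strand strains where you have at least two. For essential genes lacking them, average the template-strand strains separately and label the result. An unchanged value cannot exclude a gene.

Display the template-strand scores by function, and test the ribosomal group against the controls. I expect better survival across that group, with slightly slower growth curves supporting real knockdown. This is an extrapolation from another species, so verify a few genes with inducible strains adjusted to about 50–90% of control fitness without antibiotic.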